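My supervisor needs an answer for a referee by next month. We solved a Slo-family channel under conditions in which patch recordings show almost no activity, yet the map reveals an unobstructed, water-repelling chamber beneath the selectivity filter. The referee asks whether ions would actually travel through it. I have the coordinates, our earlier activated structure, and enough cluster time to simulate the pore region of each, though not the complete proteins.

Ordinarily I would pin a fragment's main chain to preserve what we solved, but that tilts the answer toward "yes". If this chamber shuts by drying, its helices probably need to lean inward first, and pinning forbids that motion.

Most of my allocation therefore belongs to free protein. For each structure I am budgeting minimization, 50 ns pinned to admit water, and 200 ns or more completely unpinned at zero field. I cannot move on while hydration, diagonal Cα spacing, lining residues or hinge hydrogen bonds are still changing. Six unpinned microsecond trajectories will follow, in 1 M KCl with E = 0.3 V/Lz, where Lz is box height. Net crossings give I = Ne/t.

What would convince me that it is shut? I need substantially lower water content and current than in the activated structure, with comparable drying at 150 mV and 0.15 M salt. I also need an intact tetramer, no invading lipids, and a small, recurring contraction that the activated pore lacks.

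Our reply must distinguish deposited from relaxed coordinates and leave their physiological status open.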